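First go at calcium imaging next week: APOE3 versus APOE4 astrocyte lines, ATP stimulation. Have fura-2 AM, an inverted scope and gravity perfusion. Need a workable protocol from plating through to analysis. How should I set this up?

Plan to record with 10% FBS present. In immortalized lines, a few minutes in plain saline can raise APOE3 peaks to APOE4 levels and hide the difference, probably through loss of lipoproteins.

Plate both lines on poly-D-lysine-coated glass coverslips two or three days ahead, matching passage, feeding and serum lot, and aim for 70% confluence. Check that you have 340/380 nm excitation, roughly 510 nm emission and a UV-transmitting objective.

Load with 2 µM fura-2 AM and 0.02% Pluronic F-127 for 30 to 45 minutes at room temperature in the dark, using HEPES-buffered saline (pH 7.4) with glucose, 2 mM calcium and 1 mM magnesium. Wash into the same saline plus 10% FBS and allow 20 minutes for de-esterification, which also covers recovery from serum-free loading. If the dye leaks, add 1 mM probenecid for both lines.

Perfuse at 1 to 2 mL/min at 37°C, with serum in both the perfusate and the ATP solution, letting cells settle under flow for five minutes. Collect one ratio per second with minimal illumination, recording two minutes of baseline, 30 to 60 seconds of freshly diluted ATP, and five minutes of washout. Pilot 1, 10 and 100 µM on separate coverslips, then choose a dose that doesn't saturate the dye. The serum effect may vary between lines, so also pilot coverslips given five minutes in plain saline. Finish with 5 µM ionomycin as a positive control, and clean the tubing afterwards. Match reservoir heights and test a switch without ATP, because flow changes alone can trigger astrocytes.

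Subtract background at each wavelength before calculating 340/380 per cell. Compare resting ratio, peak change, area under the curve and percentage responding. Alternate genotypes, run three coverslips each on at least three independent platings, and treat platings as your replicates.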